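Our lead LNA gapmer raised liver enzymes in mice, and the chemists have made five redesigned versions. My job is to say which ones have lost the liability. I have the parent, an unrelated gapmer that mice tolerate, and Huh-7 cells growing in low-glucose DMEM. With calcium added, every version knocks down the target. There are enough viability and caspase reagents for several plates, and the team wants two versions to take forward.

I cannot call a redesign safer unless my assay shows clearly that the parent is harmful. In our present medium it may barely register. Even low-glucose DMEM supplies about 5.5 mM glucose, which lets hepatoma cells live on glycolysis while their mitochondria are injured. Calcium only solves delivery. If I substitute galactose, the cells must use oxidative phosphorylation, and death and caspase activation should become much easier to see.

1. I will prepare the dosing medium from 43.55 mL glucose-free DMEM containing the customary 4 mM glutamine and 1 mM pyruvate, 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added). Oligo or vehicle brings it to 50 mL. A second bottle gets glucose instead.
2. In each sugar, I will run dilutions of the parent, the redesigns and the tolerated control, topping out at 2–3 µM.
3. I will try exposures of two to five days and keep whichever best distinguishes parent from control. Cell loss can take three days, so I will clear nothing early.
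4. For both readouts, I will calculate (treated − blank)/(oligo-free − blank), matching sugar and calcium because growth differs between media.
5. I will reject any run in which untreated galactose cultures decline or the two controls overlap. Otherwise, those controls set my cutoffs.
6. Any version with dose-dependent death or caspase activation in galactose gets flagged. A weaker effect in glucose would suggest direct or indirect mitochondrial involvement, which I will follow up with JC-1, alongside propidium iodide for death.

Support for this assay in gapmers is still slight, so its behavior with our own controls is my real check. The two versions I choose will still need mice, because human hepatoma cells cannot rule out immune toxicity or off-targets peculiar to mouse RNA.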